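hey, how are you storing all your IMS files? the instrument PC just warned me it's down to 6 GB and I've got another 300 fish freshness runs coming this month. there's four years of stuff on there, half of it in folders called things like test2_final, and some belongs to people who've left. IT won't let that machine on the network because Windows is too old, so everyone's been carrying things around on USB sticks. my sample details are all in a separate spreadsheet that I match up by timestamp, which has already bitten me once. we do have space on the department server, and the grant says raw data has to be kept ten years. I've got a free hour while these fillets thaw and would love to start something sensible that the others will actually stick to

I'd make the department server the master copy, fed by one dedicated external drive. Use this hour to start the backup, since 300 runs may well exceed 6 GB.

1. Virus scan the drive, then copy everything, including methods, while the instrument is idle. Put it on the server as a dated, read-only legacy archive. Leave the names alone, and have your PI take ownership of leavers' data.

2. Verify the copy with checksums and open a few files. Only clear the PC once two verified copies exist elsewhere. If time is short, do the biggest old folders first.

3. Give new work one layout, such as project/year/date_operator, with raw and processed files kept separately.

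4. Give each run a unique ID, such as FISH_0001, and enter it in both the instrument's sample name field and your spreadsheet. Keep one row per run, including its filename, so timestamps become just a cross-check.

5. Tape a short rule to the PC: "Use an ID, copy to the server after each session, never edit raw files." Name one person to check and clear it monthly.

Ask IT to confirm that the server is backed up and covers ten years. If it doesn't, use your institution's research archive too. Save the vendor software installer alongside the data, because the files may outlast the program that opens them.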